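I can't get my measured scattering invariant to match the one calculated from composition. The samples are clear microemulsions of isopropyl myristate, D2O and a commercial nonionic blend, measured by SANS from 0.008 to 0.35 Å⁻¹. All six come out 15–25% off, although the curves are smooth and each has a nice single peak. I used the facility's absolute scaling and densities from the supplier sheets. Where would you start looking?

I'd start with the integration limits and background, then with how you counted the surfactant. I'm assuming the measured values are low, which is the usual direction.

- The missing tail beyond 0.35 Å⁻¹ can hold 5–10% of the invariant. Fit the Porod region, allowing for a diffuse interface, and integrate that fit to infinity. Extend to zero with Teubner–Strey, though that adds little.
- Background errors are amplified by the q² weighting, so 0.1 cm⁻¹ can shift your result by 5–10%. Fit the background for each sample, and vary it within its uncertainty.
- The sharp two-phase formula overestimates the invariant because D2O penetrates the headgroups, which could explain the whole gap. Recalculate with tails in the oil and a separate headgroup layer, trying two or three waters per ethoxy unit if it's an ethoxylate.
- Commercial blends can contain water, which lowers the D2O contrast. Check by Karl Fischer titration and include exchangeable OH hydrogens.

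To separate these, redo the integration, then plot measured/calculated against surfactant fraction. A growing deficit points to the film model. A constant ratio, especially above one, suggests checking cell thickness, transmissions and calibration, which is often only good to 5–10%.

If you're after interfacial area, use S/V = πφ(1−φ)P/Q, with P the Porod constant and Q the measured invariant, since any scale error cancels.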